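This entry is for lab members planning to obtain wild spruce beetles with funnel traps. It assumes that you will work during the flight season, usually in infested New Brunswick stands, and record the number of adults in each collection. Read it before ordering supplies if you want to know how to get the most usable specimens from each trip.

1. **Default to MCOL, seudenol and spruce terpenes in infested New Brunswick stands.** This blend yields several times the Atlantic lure's catch, with far fewer *Thanasimus dubius* predators.
2. **Check two exceptions.** Keep frontalin for sampling that predator. Keep the Atlantic lure for comparisons with surveys or thresholds based on it until you have calibrated side by side, since switching could mimic a population surge.
3. **Load the traps without frontalin.** At 25°C, racemic MCOL and racemic seudenol should each release 2 to 4 mg daily, and terpenes 120 to 130 mg.
4. **Identify and sex the catch.** Eastern larch beetle can be a quarter of the *Dendroctonus*, and only about a quarter of the spruce beetles are female.
5. **Test first in other regions, where the advantage is not established.** Compare your commercial lure, the pair, and the pair plus frontalin (1.5 mg daily at 20°C), with identical terpenes. Use about ten randomized blocks and at least 15 m spacing. Switch only to a consistent winner. If both candidates win, include frontalin only when extra beetles justify any extra predators.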